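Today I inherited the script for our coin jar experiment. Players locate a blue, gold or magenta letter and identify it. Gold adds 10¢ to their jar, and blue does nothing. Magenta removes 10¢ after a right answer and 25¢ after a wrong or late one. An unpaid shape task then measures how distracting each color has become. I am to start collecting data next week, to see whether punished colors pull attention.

That 25¢ charge makes finding magenta worth 15¢, so any capture could come from reward. I'll zero all wrong and late answers. Right answers will cost 10¢ for magenta and earn 10¢ for gold, with the sign flipped on a random 20%, while blue stays unpaid. Players mostly keep trying when told simply that wins and losses can happen. To even out successful selections, each trial will use the color with the fewest so far. I'll finish by asking what moved the money, and check whether those citing color show more magenta capture, as intentional skipping predicts.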